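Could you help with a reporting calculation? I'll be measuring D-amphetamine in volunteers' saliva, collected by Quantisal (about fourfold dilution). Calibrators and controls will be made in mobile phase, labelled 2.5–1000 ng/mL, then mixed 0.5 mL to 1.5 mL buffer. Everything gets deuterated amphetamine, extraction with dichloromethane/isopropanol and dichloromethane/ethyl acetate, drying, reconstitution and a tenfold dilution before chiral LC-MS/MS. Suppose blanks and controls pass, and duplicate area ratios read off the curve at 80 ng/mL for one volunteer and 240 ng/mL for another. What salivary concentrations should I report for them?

Follow an amphetamine molecule from the mouth. It enters the pad and is diluted about fourfold in Quantisal buffer. Its counterpart in a calibrator is also diluted fourfold, since 0.5 mL becomes 2 mL. A calibrator labelled 80 ng/mL and saliva containing 80 ng/mL therefore both enter extraction at about 20 ng/mL. They then share the same drying, reconstitution and tenfold dilution, so both dilution factors are already built into the curve.

The salivary molecule does travel with mucins and salts that vary between donors, and these could alter its extraction or ionisation. However, deuterated amphetamine accompanies it from before extraction and experiences nearly the same losses, including any evaporation during drying. A meaningful bias would require the matrix to treat the two differently, which is unlikely after extraction and this much dilution. Collection volume adds some uncertainty, but gives no reason for another correction if the pads were properly filled.

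Report 80 ng/mL and 240 ng/mL of D-amphetamine in saliva, using the curve fitted to the labelled calibrator values. Both are within range, and neither should be multiplied by four or ten.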